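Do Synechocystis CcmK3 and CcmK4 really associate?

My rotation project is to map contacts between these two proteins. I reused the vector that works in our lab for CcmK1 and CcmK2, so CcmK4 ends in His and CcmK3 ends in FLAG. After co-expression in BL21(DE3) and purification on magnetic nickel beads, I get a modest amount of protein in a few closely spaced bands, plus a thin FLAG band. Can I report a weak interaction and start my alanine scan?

**Best answer:** They do associate, and your vector probably understates it. Reclone with **His on the N-terminus of CcmK4**, keeping **FLAG on the C-terminus of CcmK3**.

Two C-terminal tags suit CcmK1 and CcmK2, but your pair has two problems with them. CcmK4 tagged there runs as several bands, probably through proteolysis, and its yield drops in the presence of CcmK3. Also, putting both tags on matching ends weakens the partner band, so don't simply move both to the N-termini. If wild type is barely visible, most of your alanine mutants will look alike.

Here is what I would do:

1. Give each gene its own T7 promoter and terminator in the new construct.
2. Make a positive control expressing His-tagged and FLAG-tagged CcmK4 together.
3. Grow both at 37°C, add 0.2 mM IPTG and harvest three to four hours later.
4. Purify them side by side and confirm plenty of intact bait on a stained gel. An aggregating partner can drag bait out of solution, so a blank blot without bait tells you nothing about compatibility.
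5. Blot for FLAG. You should see a distinct band, though less than in the control. Start the scan once you have that.

The stained gel will show mainly CcmK4, because you collect its homo-hexamers along with mixed ones that usually contain a single CcmK3. Don't count on a doublet, as the masses are close. To prove a shared hexamer, select it by native MS and break it into monomers. Even that won't show that it enters real shells.

This advice comes from qualitative E. coli blots, mostly with four-histidine tags, and the reason for the same-end effect is unknown. Run your old construct alongside to check. If you change paralog or species, test each protein alone with either end tagged, keep even the insoluble ones, and co-express all four arrangements against the bait-with-bait control before choosing a parent.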